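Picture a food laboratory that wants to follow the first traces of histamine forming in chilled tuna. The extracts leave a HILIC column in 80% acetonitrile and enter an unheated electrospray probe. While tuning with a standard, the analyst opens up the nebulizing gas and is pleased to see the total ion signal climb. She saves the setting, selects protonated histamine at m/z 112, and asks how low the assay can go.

She should first look at m/z 153. Under these conditions, more gas or faster flow can put nearly all of an amine's signal into its acetonitrile adduct, so the total climbs while the protonated ion disappears. Scan through the column, tracking both masses as you vary both flows. If 153 still dominates under strong drying, quantify a skeletal fragment of it against the labeled standard's adduct. That may lower the quantification limit severalfold. Evidence across amines is sparse, so test both precursors in tuna extract and keep the better one.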